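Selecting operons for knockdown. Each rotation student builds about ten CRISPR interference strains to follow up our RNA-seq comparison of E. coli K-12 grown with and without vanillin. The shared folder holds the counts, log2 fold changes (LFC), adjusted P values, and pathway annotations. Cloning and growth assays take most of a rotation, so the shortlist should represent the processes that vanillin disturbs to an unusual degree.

A shortlist copied from the largest fold changes can spend your rotation on stress genes that react to nearly everything, while overlooking constrained genes for which doubling is extraordinary.

1. Download and normalize several hundred E. coli transcriptomes from varied conditions. Our replicates reveal noise but cannot reveal a gene's general range.
2. Using log2(RPKM + 1), model standard deviation against mean with LOESS at span 0.7. Add the average prediction to each residual. This gives transcriptional plasticity (TP), corrected for expression level.
3. Among genes with adjusted P < 0.05, model log10|LFC| against log10(TP) at span 0.5. Treat increases and decreases separately, because their trends may differ.
4. Score genes as sign(LFC) × (10^e + 10^m), using residual e and the direction's mean prediction m. This discounts habitual movement.
5. Verify that magnitude correlates with TP beforehand and hardly at all afterward. Without an initial trend, skip the adjustment.
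6. Shortlist operons from enrichment on these scores, keeping LFC and Wald results alongside. Pathways that drop out may still respond, and new ones need independent confirmation because validation remains limited.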